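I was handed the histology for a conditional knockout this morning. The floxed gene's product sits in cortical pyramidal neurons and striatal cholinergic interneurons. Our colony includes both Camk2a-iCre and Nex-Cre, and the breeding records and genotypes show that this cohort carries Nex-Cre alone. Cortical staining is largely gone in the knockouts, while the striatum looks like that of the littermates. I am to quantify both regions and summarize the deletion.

Do I have reason to doubt that the interneurons were spared? With BAC Camk2a-iCre I would, because it recombines in most striatal cholinergic cells despite its reputation. These animals carry Nex-Cre, though. It acts in the excitatory lineage of the cortex and hippocampus, and striatal cholinergic cells come from a separate, ventral lineage. Retained striatal staining is just what I should see.

I will count positive nuclei per square millimeter in matched sections, average by mouse and compare genotypes. If the counts agree with the images, I will report cortical deletion with striatal expression preserved.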